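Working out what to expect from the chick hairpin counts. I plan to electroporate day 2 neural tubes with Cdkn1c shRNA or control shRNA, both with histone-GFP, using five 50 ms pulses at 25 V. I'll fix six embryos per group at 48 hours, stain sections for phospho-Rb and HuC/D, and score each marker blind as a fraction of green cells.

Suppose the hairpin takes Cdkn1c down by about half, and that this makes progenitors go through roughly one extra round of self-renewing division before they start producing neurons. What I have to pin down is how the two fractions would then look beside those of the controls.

An extra self-renewing round should leave more green cells cycling and fewer differentiated. The delay could be hidden if the knockdown cells had caught up by fixation, but a cycle here takes very roughly 12 to 16 hours, a substantial part of my 48-hour window, and neurogenesis is still under way on day 4. Neuron production will therefore still be lagging, and the additional progenitors will enlarge the denominator. Any effects of the pulses are shared with the controls. The straightforward expectation holds: the Cdkn1c hairpin should give a higher phospho-Rb-positive fraction and a lower HuC/D-positive fraction than the control hairpin, with neurons reduced but still present.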